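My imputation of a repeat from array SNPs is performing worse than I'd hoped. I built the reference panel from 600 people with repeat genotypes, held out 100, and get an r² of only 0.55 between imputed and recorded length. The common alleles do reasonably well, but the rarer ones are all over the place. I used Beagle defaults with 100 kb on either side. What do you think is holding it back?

My best bet is that the panel has too few copies of the rarer alleles. With 500 people left for training, a 1% allele appears only about ten times, and repeat mutation may have scattered those copies over several SNP backgrounds. Plot accuracy against allele count and look at the carriers' haplotypes. If they share a background, more carriers and a good ancestry match should help. If the same background carries many lengths, SNPs will never resolve them well.

Before adding samples, check the scoring. Best-guess genotypes throw away information, so run Beagle with ap=true, weight each allele's length by its probability, and sum over both haplotypes. Code the repeat as one multiallelic marker. Also use tenfold cross-validation across all 600, keeping relatives together, because a few rare alleles can swing r² badly in 100 people.

Next I'd suspect the recorded genotypes, particularly if they came from short reads. Longer alleles can drop out or be missized even when they fit within a read, especially if the repeat sits in an Alu. That damages both the panel and the truth set. Retype about 20 of the worst outliers by PCR, with a few concordant controls. People confidently imputed as long but recorded as short homozygotes are the giveaway. If errors are common, retype the whole panel, ideally with deep long-read amplicons, since a missed allele can look like a clean call.

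The other candidate is weak SNP information or poor phasing. A 200 kb window may contain only a few dozen array SNPs, so phase over several megabases with a genetic map, then impute with at least 1 Mb on either side. If the panel has sequence data, repeat the test with all its SNPs. A large gain means the array lacks the tags, and imputing SNPs from a large reference first may recover some. I'd leave tuning ne until last.

Rescoring and widening the window should take an afternoon, so start there. If rare alleles remain poor, impute length classes or long-allele carrier status and type the likely carriers directly. An r² of 0.55 is still usable for association testing, at roughly half the effective sample size, but not for individual calls.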